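Changing lysine 66 to alanine in HLA-A2, a protein that displays peptides to T cells, is supposed to prevent recognition. Some T cells respond anyway, probably because they rely on other contacts and need little stimulation. A control engineered to be inactive can thus retain the very function under test.

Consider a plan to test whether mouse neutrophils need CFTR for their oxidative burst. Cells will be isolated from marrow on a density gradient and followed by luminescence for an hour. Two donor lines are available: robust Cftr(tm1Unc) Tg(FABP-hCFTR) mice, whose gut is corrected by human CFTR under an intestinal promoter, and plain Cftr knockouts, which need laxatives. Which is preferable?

The first line, like the altered HLA-A2, is negative only by intention, and surviving activity would make the disabled component seem irrelevant. Here the possible source is an added gene, which can be left out altogether. If neutrophils express it, a real defect could be missed.

That remains a suspicion for neutrophils. Macrophages from this strain, however, do express human CFTR, so their normal responses cannot prove the channel dispensable.

Choose the plain knockouts, with wild-type littermates. Test DNase-treated RNA from the purified neutrophils for the disrupted mouse region and, separately, for human CFTR, including positive controls for each. Follow with an antibody that detects both proteins. Accept the cells as deficient only when neither species' CFTR is found.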